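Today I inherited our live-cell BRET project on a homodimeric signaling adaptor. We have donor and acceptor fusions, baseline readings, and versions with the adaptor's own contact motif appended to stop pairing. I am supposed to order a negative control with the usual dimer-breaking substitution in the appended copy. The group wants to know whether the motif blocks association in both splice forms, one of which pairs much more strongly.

I should order a scrambled tail, with identical composition and linker but the contact residues out of register. A point-mutant copy, tethered beside an undamaged site, could still block fully. Nor can I count on the stronger-pairing isoform to evict it, because that isoform may grip the tail harder too.

For each isoform, I'll compare tailless, native-tail and scrambled constructs at matched expression and donor-to-acceptor ratios. I'll believe the block if the native tail lowers BRET and the scramble matches tailless. The precedent is only one protein, so my scramble needs that check.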